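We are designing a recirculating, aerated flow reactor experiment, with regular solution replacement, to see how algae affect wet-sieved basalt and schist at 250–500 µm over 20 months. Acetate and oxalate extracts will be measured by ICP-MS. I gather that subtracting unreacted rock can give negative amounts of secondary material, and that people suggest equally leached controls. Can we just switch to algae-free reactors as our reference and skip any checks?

Include those reactors, but keep the checks. Crushed basalt and schist of that size do yield more to both reagents before about 20 months of oxic leaching than after, with glass-rich basalt falling furthest. Wet sieving does not prevent it, and you should expect it in your reactors too.

Matched controls are a sensible first attempt, though they may not cancel the loss, since algae could also change how much original material stays extractable. The comparison gives a relative effect and cannot tell you the mass of secondary mineral.

For each rock, extract triplicates alongside reagent blanks before starting, a few months in and at shutdown. Falling yields show that the unreacted value is no fixed baseline, while level ones could hide a loss behind new products. Replicate the controls, match their duration and solution changes, and subtract their mean yield from the mean with algae.

Budget for all three sampling dates, and present the result as the effect of algae on acetate-extractable and oxalate-extractable pools.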